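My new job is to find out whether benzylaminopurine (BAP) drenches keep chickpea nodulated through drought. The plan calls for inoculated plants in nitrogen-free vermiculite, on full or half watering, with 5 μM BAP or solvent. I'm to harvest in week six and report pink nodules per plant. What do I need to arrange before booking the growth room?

My trouble is that the treatment can create the thing I'm counting. Chickpea given BAP makes pseudonodules without infection, and older ones are pink inside. That rests on looking rather than measuring, but looking is exactly how I'd be scoring. I could report protection even if infection had collapsed.

So I need uninoculated BAP pots and uninoculated solvent pots at both watering levels. I also need sectioning time, for 3% agarose blocks cut at 100 μm and stained in 0.05% toluidine blue at pH 4.4. I'll call big, dark purple cells infected, and take smaller cells with no stain inside to mean a pseudonodule.

If my uninoculated plants look infected, I'll try their isolates on sterile-grown chickpea beside isolates from real nodules, then fix any contamination and rerun.

Roots given both BAP and inoculant may carry a mixture. I can section a random sample per plant and multiply its total by the infected fraction, though I can't yet vouch for that estimate's accuracy. I'll book the extra pots and the vibratome, and base the drought comparison on sections.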